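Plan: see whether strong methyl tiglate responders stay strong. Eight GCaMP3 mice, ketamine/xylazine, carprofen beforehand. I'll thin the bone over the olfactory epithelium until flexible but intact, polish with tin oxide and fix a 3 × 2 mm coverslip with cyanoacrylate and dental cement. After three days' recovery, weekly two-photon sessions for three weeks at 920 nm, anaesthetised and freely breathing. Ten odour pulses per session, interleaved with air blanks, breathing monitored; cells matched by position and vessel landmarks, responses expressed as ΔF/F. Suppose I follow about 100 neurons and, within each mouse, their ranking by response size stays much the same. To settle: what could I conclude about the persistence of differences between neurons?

Thinned-bone windows were developed over cortex, where the underlying tissue is enclosed, fairly still and made of long-lived neurons. The olfactory epithelium instead lines an airway and replaces its neurons, so those assumptions need examining.

The airway matters because a breach would alter nasal pressure and airflow, and hence odour delivery. Here the bone remains intact and is braced by a cemented coverslip, so the cavity should stay sealed and breathe much as before. Changes in breathing or window clarity would mostly affect a whole field together, or add noise to the ranking, and are unlikely to manufacture stability.

Turnover could undermine cell matching if a replacement were mistaken for the original. However, mature sensory neurons generally live for a month to several months, whereas three weekly sessions span only about two weeks. Some losses are expected, but most cells should survive. A replacement would also be unlikely to express the same receptor out of roughly a thousand, so mistaken matches would tend to weaken the rank correlation. Lost cells should be reported, since the result describes survivors.

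A neuron could also stay strong because of its position in the airflow or its indicator level. ΔF/F removes simple brightness differences, though not differences in resting calcium or background fluorescence. Local odour exposure is unlikely to explain large contrasts between immediate neighbours, so comparing nearby cells and checking rank against baseline fluorescence would help with attribution. These factors bear on why the responses differ, while leaving their repeatability intact.

The supported conclusion is that differences in methyl tiglate-evoked calcium responses persist among the tracked neurons over the imaging period: strong responders stay relatively strong and weak ones relatively weak, at this concentration and under anaesthesia. Stable receptor identity is a plausible explanation, but the experiment does not establish that cause, constant absolute amplitudes or lifelong stability.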